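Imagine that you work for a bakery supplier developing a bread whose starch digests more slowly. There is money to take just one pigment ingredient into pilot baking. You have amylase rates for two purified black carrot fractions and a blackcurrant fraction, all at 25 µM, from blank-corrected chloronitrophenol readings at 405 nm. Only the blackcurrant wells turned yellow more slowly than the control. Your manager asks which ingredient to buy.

These numbers arise when amylase frees a yellow product and we translate color into rate. Black carrot fractions can inflate that apparent rate, concealing inhibition even after enzyme-free blanks are subtracted. You could reject your best ingredient.

Before buying, use single-injection calorimetry. Inject enzyme into substrate, with and without each candidate, and follow the heat to completion. Multiply starting substrate concentration by power over total heat to get rate. Test 100 and 25 µM, and let calorimetry decide if it alone detects inhibition at 25.

Labs report mixed outcomes, so verify this with your own ingredients.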